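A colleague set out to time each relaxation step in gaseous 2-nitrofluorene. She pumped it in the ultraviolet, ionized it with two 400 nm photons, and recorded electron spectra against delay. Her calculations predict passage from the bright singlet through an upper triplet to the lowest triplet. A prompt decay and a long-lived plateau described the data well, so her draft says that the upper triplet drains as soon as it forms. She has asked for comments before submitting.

Most people would first rescan with finer delay steps. That cannot help if the upper triplet yields almost no electrons, and the draft has not excluded this. Ionization usually takes the excited electron and preserves the hole, so a deep hole leads to a high cation state. A slow intermediate could then vanish from an excellent fit.

She should calculate every state's dominant configuration, paying particular attention to triplets with no low-lying singlet counterpart. Deleting the excited electron identifies the matching cation state. The electron energy is then about 6.2 eV − [E(matching cation) − E(excited state)], with both energies taken at the excited state's geometry.

A negative or marginal answer calls for an extreme-ultraviolet probe, or for transient absorption in an alkane at her pump wavelength. An intermediate band that decays as the lowest triplet grows would challenge her claim, although she should check for cooling in a second solvent and seek gas-phase confirmation. Until it is tested, the deep hole is only a hypothesis. For now, the draft should say that the upper triplet was not detected and its lifetime is undetermined.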